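Native gels are used to tell how many strands make up a folded, guanine-rich DNA. More strands should mean slower travel. But I read that one single-stranded fold has loops that slow it into the same zone as the multistranded forms, so counting by position gives too many strands.

Phage workers judge purity by density banding and electron microscopy. Two phages of similar density and shape can pass as one until their genomes are assembled. In both cases, different things agree in the property being measured, and the familiar interpretation wins.

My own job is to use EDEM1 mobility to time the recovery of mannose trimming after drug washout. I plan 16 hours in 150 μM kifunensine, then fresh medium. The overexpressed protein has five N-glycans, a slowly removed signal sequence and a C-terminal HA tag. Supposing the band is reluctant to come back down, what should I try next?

Before extending the washout, I notice that my clock is just a position, and any added mass could hold it back. My high band is like the slow DNA, with "untrimmed" as my automatic label. Extra mannose would add 0.8–3.2 kDa, but an uncut signal sequence would add roughly 2–4. I could overstate how much inhibition remains.

After this treatment, EDEM1 still runs high with its N-glycans removed, so mannose isn't the whole explanation. Delayed cleavage is plausible but unproven, and I don't know how the remainder behaves during washout. I'll run denatured control and washout samples with and without PNGase F on one gel, confirming complete digestion. For each time point, I'll plot the gap before digestion minus the gap afterward as the approximate glycan contribution.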